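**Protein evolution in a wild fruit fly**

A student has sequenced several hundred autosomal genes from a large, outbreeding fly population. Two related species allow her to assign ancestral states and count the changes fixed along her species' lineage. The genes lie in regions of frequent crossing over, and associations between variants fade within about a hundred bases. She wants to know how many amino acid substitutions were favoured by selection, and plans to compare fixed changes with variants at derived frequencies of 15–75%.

Before accepting a frequency window, consider whether the sites are inherited as one block. In a non-recombining sequence, a strong beneficial mutation carries its whole background to fixation, including any mildly harmful changes. Evidence of those passengers is concentrated among the commonest polymorphisms. A ceiling of 75% removes that evidence, and the passengers are then credited to adaptation.

These fly genes recombine frequently. Crossing over separates favoured alleles from most of their harmful neighbours, so the argument for lifting the ceiling, which rests on complete linkage, does not apply. The student should carry out her McDonald–Kreitman calculation as planned.

1. Count the non-synonymous and synonymous substitutions, kA and kS.
2. Count the corresponding polymorphisms, PA and PS, at 15–75%.
3. Calculate the adaptive number, a = kA − kS × PA/(PS + 1).
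4. Divide by kA for the adaptive fraction, and resample genes for an interval.

The lower cutoff remains useful because rare variants include many harmful mutations that will never fix. Some persist above 15%, so the customary caution that the estimate may be somewhat low still holds.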